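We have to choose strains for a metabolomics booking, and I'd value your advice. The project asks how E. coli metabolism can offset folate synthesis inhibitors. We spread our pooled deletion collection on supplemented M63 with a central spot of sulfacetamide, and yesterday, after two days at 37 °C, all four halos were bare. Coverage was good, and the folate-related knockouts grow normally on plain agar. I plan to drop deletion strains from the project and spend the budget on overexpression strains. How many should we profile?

Hold the strain choice until the deletion screen has run for seven days, because your reason for dropping those strains is not yet supported. Under a sulfonamide, resistant cells can remain partly inhibited and surface days after the lawn. Normal growth on plain agar does not predict this lag, and good coverage does not shorten it. Deleting enzymes that divert folate intermediates can give resistance, so you could be discarding the very strains your project needs.

1. Continue the plates at 37 °C without letting them dry, or replate if they are gone. Run parent-only plates for the same duration to reveal background growth.
2. At one week, sequence up to about 48 halo colonies per plate and shortlist genes represented at least twice.
3. Dilute each candidate 1:500 into the parent and repeat the week-long assay. Keep those that account for three or four of four tested colonies.
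4. Let the confirmed strains, plus the parent, determine the size of the booking.

Allow any overexpression screen the same time. A week is a practical endpoint whose minimum is untested, so photograph regularly to see when new colonies stop appearing.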